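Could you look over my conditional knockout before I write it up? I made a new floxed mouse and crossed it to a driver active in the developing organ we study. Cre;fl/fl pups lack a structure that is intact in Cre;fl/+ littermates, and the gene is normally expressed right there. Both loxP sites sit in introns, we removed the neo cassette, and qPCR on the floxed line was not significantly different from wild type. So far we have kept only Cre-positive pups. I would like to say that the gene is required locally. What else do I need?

Start keeping the Cre-negative pups, because your claim rests on the homozygotes among them. Your present control accounts for the driver, but its wild-type copy would conceal a recessive fault in the floxed allele. Such a fault would be present throughout your mutants and could explain their entire phenotype.

Your precautions leave that possibility open. An intronic insertion can disturb regulation or RNA processing with neo gone, and protein can be nearly absent while your amplicon looks unchanged. I cannot give you a reliable frequency for this, so test your line as follows.

1. Mate fl/+ with fl/+, without Cre. A quarter of the weanlings should be fl/fl. If they fall clearly short, genotype embryos to find when they are lost.
2. Collect fl/+, Cre;fl/+, Cre-negative fl/fl and Cre;fl/fl animals at one stage, and score the structure in each.
3. Go back to a stage before it disappears, and stain neighboring sections for transcript and protein. Confirm that paralogs are not supplying the antibody signal. Transcript without protein in Cre-negative fl/fl tissue points to a defective allele. Losing transcript after Cre tells you only that recombination worked.
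4. Look elsewhere in those Cre-negative homozygotes for defects known from the null. Their presence suggests body-wide impairment.

Steps 2 and 3 decide what you write. If protein and anatomy are normal without Cre, claim a requirement in the recombined lineage and define it with a reporter cross. If there is a partial defect, disclose the hypomorphic background and claim only the worsening with Cre. If Cre makes no difference, describe a constitutive hypomorph. You would still have a useful loss-of-function line, but local expression would only hint at the site of action. Establishing it would require another allele or a tissue-specific rescue.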